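When does a reaction really end? SpyCatcher and SpyTag, two proteins that bond permanently, can apparently keep joining after being boiled in detergent, possibly because one refolds. A stored sample then shows more coupling than existed when it was collected. Ingredients left together can go on changing, whatever the protocol calls them.

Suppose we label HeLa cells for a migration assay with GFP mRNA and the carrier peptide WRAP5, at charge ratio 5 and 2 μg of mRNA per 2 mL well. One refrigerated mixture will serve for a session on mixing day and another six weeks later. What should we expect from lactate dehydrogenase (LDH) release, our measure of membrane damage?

The two sessions draw on one mixture at different ages, and a waiting mixture tends to lose its starting form. Free peptide, the probable source of damage, resembles the uncoupled protein: it may gradually join particles, or stick to the tube. Neither explanation is tested, and here the change appears useful.

Expect roughly 20–40% of maximal LDH release in the first session and very little in the second, with expression still good. The evidence is limited, but fresh particles are not necessarily the gentlest, and the sessions may compare injured cells with healthy ones. Treat storage time as part of the recipe. Hold the assembled particles at 4 °C and schedule both sessions between days 30 and 90, first checking LDH and expression against a fresh mixture on the same plate.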